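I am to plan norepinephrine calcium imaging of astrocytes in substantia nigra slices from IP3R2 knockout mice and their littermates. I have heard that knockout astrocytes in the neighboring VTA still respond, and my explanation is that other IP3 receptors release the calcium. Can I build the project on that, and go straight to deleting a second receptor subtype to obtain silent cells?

I should measure the nigral response first and keep the second receptor as a hypothesis. In young adult mouse VTA slices, norepinephrine can recruit most knockout somata, giving a sustained rise about a third as high as wild-type oscillations. That rise depends on stored calcium. Other IP3 receptors are the probable route, which is too little to promise that another deletion will silence anything. My region also needs its own check.

Labs disagree on whether even wild-type VTA somata respond, so I will begin with my wild types. If they stay flat, I will run hippocampal slices as a positive control and leave flat knockouts uninterpreted.

With that established, I will give both genotypes 10 μM norepinephrine in 1 μM TTX and calculate (F − F0)/F0, fixing F0 before the drug so that a plateau survives. Then I will compare responders' maximum amplitude, first-minute area and shape, since a count could hide a large loss. The second deletion waits until I have a residual response to explain.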